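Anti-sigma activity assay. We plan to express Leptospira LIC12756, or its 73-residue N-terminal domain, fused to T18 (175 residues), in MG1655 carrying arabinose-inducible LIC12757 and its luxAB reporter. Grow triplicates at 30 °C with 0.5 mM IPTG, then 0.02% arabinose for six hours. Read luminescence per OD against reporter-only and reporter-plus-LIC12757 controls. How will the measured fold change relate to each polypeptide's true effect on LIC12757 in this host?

Let's follow the signal. Arabinose induces LIC12757, the sigma factor drives luxAB, and a polypeptide that sequesters it lowers the light. The reporter-only strain gives us the floor, and the strain with LIC12757 gives us the uninhibited level.

We should first consider T18, which is more than twice the size of the 73-residue domain. To mislead us, it would have to cover the binding surface, prevent folding or affect transcription itself. Size alone is weak evidence for any of these. Small anti-sigma domains generally bind as self-contained modules, this one is normally attached to a larger protein anyway, and T18 is routinely used because it tolerates fusion to binding partners. It also makes no meaningful cAMP without T25. It could stabilise the fragment and change its abundance, so a negative result would deserve an expression check, but wholesale loss or invention of activity is unlikely.

The extra plasmid could also dim the cells through metabolic burden, since luciferase needs reduced flavin. Dividing by OD corrects for cell number only. With comparable growth, we would expect a modest shift, too small to explain severalfold repression. A T18-only strain would settle a marginal result. Giving every culture the same IPTG and arabinose keeps inducer effects shared.

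We should therefore expect the background-subtracted fold change to reflect each polypeptide's effect on LIC12757 in direction and approximate size. An inhibitor will push the signal towards the reporter-only floor, and an inactive polypeptide will leave it near the LIC12757 control. Those values describe activity at these expression levels in E. coli, rather than binding affinity.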